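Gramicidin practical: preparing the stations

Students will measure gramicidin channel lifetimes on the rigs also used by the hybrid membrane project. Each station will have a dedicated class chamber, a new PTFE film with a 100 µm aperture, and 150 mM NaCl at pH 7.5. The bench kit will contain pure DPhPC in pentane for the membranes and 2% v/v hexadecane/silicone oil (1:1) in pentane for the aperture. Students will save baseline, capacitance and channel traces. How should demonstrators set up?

1. Keep the oil supplied in the kit. It gives leaky membranes with the 1:1 blend of DPhPC and short polybutadiene-b-poly(ethylene oxide), which needs 4% hexadecane in pentane without silicone. The class membranes contain only DPhPC, and that lipid seals with either pretreatment.
2. Place one drop on the aperture and wait about two minutes. This lets the pentane evaporate and leaves the oil that supports the bilayer's rim.
3. Spread the lipid on the buffer, let its solvent evaporate, and raise both levels past the hole. This brings the two monolayers together.
4. Measure the current at 100 mV before adding peptide. Aim well below 10 pA, since gramicidin steps are small and need a quiet background.
5. Check the capacitance. A plug of oil can look like an excellent seal but will not support channels. Refold any membrane that fails this check or the previous one.
6. Add gramicidin and record openings once both checks pass. Prepare any replacement films with the same hexadecane/silicone solution.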